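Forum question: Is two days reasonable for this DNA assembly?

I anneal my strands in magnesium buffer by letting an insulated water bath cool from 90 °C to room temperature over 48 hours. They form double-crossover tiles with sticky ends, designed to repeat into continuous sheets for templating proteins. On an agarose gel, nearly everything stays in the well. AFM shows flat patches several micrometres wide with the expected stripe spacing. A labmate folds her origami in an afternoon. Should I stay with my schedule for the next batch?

Best answer: Stay with your two-day cooling. A short program is useful when the product is a discrete object, such as your labmate's origami. That object can finish folding within a narrow temperature range, after which continued warmth appears mainly to produce unwanted multimers. She therefore has good reason to hold only in that range and cool quickly.

Your tiles are designed to repeat into sheets, so there is no finished monomer to protect. Joining tiles together is the assembly reaction itself. Slow cooling allows wrongly attached tiles to come off and favours the growth of large, ordered domains. Chilling quickly would tend to give smaller patches with more defects.

Material in the well is also expected, because micrometre-sized sheets cannot enter the gel. AFM is the informative test, and the correct stripe spacing shows that you have the intended lattice.

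Keep the strand ratios accurate, seal the tubes, and use the same insulated bath. Pipette the sheets gently to avoid tearing them, and image several fields from each batch before adding protein.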